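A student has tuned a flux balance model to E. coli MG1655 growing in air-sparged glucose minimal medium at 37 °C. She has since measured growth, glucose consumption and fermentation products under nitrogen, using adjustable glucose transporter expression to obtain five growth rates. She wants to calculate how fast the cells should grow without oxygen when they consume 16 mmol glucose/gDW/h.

At growth rate μ, ATP production P covers explicit synthesis, cμ, and maintenance, J = NGAM + GAM × μ. Thus μ = (P − NGAM)/(c + GAM), and an inflated GAM depresses predicted growth.

Aerobic fitting gives J around 70 mmol/gDW/h at fast growth. Fermentation needs a nearly constant 20, so both parameters need replacing. With oxygen closed and measured growth and succinate fixed, find the J that makes minimum glucose uptake match each observation. Regress on μ: the intercept is NGAM and the slope GAM. Agreement between labs is uneven, so test against unfitted acetate, ethanol and formate rates.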